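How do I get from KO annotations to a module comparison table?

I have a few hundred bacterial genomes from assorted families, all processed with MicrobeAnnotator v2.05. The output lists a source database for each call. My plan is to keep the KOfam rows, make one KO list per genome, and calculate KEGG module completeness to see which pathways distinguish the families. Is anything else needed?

Yes, because the KOfam rows themselves contain unreliable calls. Profiles built from very few sequences come without a bit score threshold. KofamScan and anvi'o skip them by default, but your version of MicrobeAnnotator accepts whatever matches them, with no regard for score or e-value. Such calls can make up around a tenth of your annotations, and you should expect many to be wrong. They do the most damage where a single KO completes a module.

The first two steps below are the essential correction.

1. Open the ko_list file from the KOfam release you actually searched, and extract every KO whose threshold is not a number.

2. Subtract that set from each genome's calls.

3. For any of these KOs that you need, score the profile against the sequences that went into it. Bring back only hits that equal or exceed the lowest score. An e-value filter is a poor substitute, because superfamily relatives with different functions can pass it. If rescoring is impossible, enter "unassessed" for modules that depend on the KO.

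4. For the remaining profiles, keep hits at or above the threshold.

5. Recover divergent homologs, which strict thresholds miss most often in poorly studied families. Using unfiltered results, from a new search if necessary, list each unannotated protein's hits with e-value ≤ 1e-5 and bit score ≥ 0.5 × threshold. Assign a KO only when the whole list points to it. Anvi'o implements this rule, but specify the 0.5 fraction yourself.

6. Choose each protein's accepted hit with the lowest e-value and build your table.

Compare the original, cleaned and rescued tables, and investigate short modules that are complete across unrelated families. Support for this procedure is computational and confined to bacteria, so verify pivotal calls through reference alignments, conserved domains and neighboring pathway genes.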